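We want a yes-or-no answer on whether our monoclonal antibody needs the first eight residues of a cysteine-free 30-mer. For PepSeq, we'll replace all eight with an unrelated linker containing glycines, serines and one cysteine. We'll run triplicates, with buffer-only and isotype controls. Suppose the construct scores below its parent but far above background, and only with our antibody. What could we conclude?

Nonspecific sticking would be the usual worry, but your controls would exclude it. Your replacement also changes the binding site's surroundings, which can alter capture independently of any contact. A lone cysteine tends to reduce PepSeq enrichment wherever it lies, perhaps through disulfides, instead of boosting it through dimers. Other flanking edits can move Z either way. That would confound an attempt to interpret the size of the drop.

Your question, though, is whether binding survives. A cysteine penalty may well be present, but it cannot explain away strong, antibody-specific capture of a peptide lacking those residues. Read the positive result at face value, and report that the original eight residues aren't required for binding.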